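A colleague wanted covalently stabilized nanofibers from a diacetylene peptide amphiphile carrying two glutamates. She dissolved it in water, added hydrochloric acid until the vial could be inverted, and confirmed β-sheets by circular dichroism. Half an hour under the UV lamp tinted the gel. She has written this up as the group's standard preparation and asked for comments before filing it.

The draft needs one more experiment, because nothing in it shows that the acid helped. Vial inversion reports a network, and circular dichroism reports peptide conformation. Diacetylenes appear to need a particular orientation relative to their neighbors, which neither test detects. Neutralizing the glutamates can therefore give a firmer sample containing less polymer, and even a little polymer produces a tint.

She should repeat the preparation at pH 7, at about 5 mM with no added salt, and irradiate it as a liquid. A solution that pipettes easily can already be full of long fibers. Matched samples at pH 5 and 9, plus her original condition, belong alongside it.

For each, she should follow the spectrum from 30 seconds to an hour of exposure and compare the area from 400 to 700 nm. A high A640/A530 ratio additionally indicates ordered blue polymer, although neither number is absolute conversion. Finer pH steps around the winner will give the value to file. Neutral pH is only a thinly supported first guess, so the protocol should require rescreening for new sequences.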